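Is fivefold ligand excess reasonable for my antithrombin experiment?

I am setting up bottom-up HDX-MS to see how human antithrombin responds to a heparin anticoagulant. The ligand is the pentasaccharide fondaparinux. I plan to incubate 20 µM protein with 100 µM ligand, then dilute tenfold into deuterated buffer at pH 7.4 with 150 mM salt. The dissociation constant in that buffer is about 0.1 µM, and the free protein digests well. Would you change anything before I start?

Your ratio is sensible, so go ahead.

Excess heparin can be troublesome when the chains are long enough to carry several proteins. Protection may then spread over the whole molecule while peptides go missing. With unfractionated heparin, one would therefore start near five proteins per chain and titrate, checking with a deuterated pilot because results differ between labs. Your ligand has only five sugar units and binds a single antithrombin. It offers no long chain for proteins to crowd along, and limiting it would just weaken your signal.

1. Calculate occupancy after dilution. With total protein P, total ligand L and dissociation constant K, the bound fraction is [(P + L + K) − √((P + L + K)² − 4PL)] / (2P). For P = 2 µM, L = 10 µM and K = 0.1 µM, that is about 99%.

2. Equilibrate the complex, and prepare ligand-free protein with identical buffer and handling.

3. Label both at the same temperature over a broad time course, such as 10 seconds, 1 minute, 10 minutes and 1 hour. Collect at least three replicates.

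4. Quench to about pH 2.5 near 0 °C, digest with pepsin, and keep the separation cold and fast. Run blanks to check carryover.

5. Identify peptides from undeuterated samples. Add a maximally deuterated control if you want to correct for back exchange.

6. Confirm that both states give comparable coverage, inspect the isotope envelopes, and subtract free uptake from bound uptake for each shared peptide. Judge the differences against replicate variation.

7. Map the reliable differences onto the structure and compare them with the positively charged surface.

Fondaparinux activates antithrombin allosterically, so changes away from the binding site can be real conformational effects. Use structural information or mutagenesis to distinguish those from direct contacts.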